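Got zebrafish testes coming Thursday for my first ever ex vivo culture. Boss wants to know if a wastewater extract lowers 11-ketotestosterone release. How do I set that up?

Use a paired design, with one testis from each fish in extract and the other in vehicle. Six to eight males per concentration is a sensible start.

1. Before Thursday, get an 11-ketotestosterone ELISA and prepare L-15 with 10 mM HEPES, 0.5% BSA and antibiotics, at pH 7.4. Ask for each fish's testes to be kept together and labelled.
2. Remove fat, rinse and place each testis in 200 to 500 µL in a multiwell plate.
3. Add extract or vehicle, matching solvent at 0.1% or less. Give both sides the same stimulus, such as 1 µM forskolin, since a drop is easier to see from stimulated release.
4. Incubate for about 24 hours at 26 to 28°C in humidified air, without added CO2.
5. Freeze the medium at minus 80°C, then blot and weigh the tissue.
6. Assay a few dilutions first, then compare release per milligram within each fish.

Allow extra pairs for basal versus stimulated release, an extraction blank and an inhibitor such as trilostane. Also assay medium containing extract but no tissue, because wastewater can contain steroids or interfere with the ELISA.

If fish are limited, test one concentration properly. Check viability or histology too, so you can distinguish inhibition from toxicity.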